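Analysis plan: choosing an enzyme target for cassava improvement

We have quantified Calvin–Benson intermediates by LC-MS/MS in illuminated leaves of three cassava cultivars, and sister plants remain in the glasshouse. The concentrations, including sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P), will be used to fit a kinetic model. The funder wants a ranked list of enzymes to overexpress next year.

A model fitted directly to these concentrations could rank SBPase too highly. Roughly half of the SBP measured in cassava may take no part in photosynthesis, and the model would explain that surplus as slow conversion to S7P. Calibration standards cannot expose it, so the inputs will be validated first.

1. Leaves of every cultivar will receive humidified air with ambient-level ¹³CO₂ at growth light and temperature. We will freeze-clamp them unshaded between ten seconds and sixty minutes, alongside unlabelled controls.
2. We will quantify all isotopologues, correct for natural abundance, and confirm that S7P and neighbouring intermediates become highly labelled.
3. If SBP plateaus below them, we will estimate active fractions as f ≈ 1 − m₀, where m₀ is the share still wholly unlabelled. The inputs become SBP × f_SBP and S7P × f_S7P. This assumes that active pools turn over fully and the remainder never labels.
4. We will fit the model with total SBP, with corrected SBP and without SBP, and report each ranking.

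Only targets that persist without the uncorrected SBP values will advance to tests of whether altered enzyme activity changes assimilation.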